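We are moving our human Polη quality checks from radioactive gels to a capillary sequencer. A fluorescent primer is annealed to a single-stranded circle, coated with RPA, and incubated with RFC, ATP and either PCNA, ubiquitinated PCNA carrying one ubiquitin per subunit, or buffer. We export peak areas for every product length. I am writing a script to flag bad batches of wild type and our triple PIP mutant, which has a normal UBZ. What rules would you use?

Have the script require a decrease with both clamps for the triple mutant. A tolerance band centred on "no change", or a rule demanding recovery with ubiquitin, would flag your good batches. RFC still places a ring at the primer end, where it appears to impede an enzyme without PIP boxes, and the UBZ alone cannot produce stimulation. Changing the detector alters none of this.

First, reject traces with off-scale peaks. Sum the areas beyond a fixed length and divide by all primer-derived area, including unextended primer. Call this F, and calculate R = F(clamp)/F(buffer) within each batch.

Next, require F(buffer) to match a reference preparation and to sit well above background. Require wild-type R to exceed one with PCNA and to rise further with the modified clamp.

Then pass the mutant when both R values are below one. For values near one, print a prompt to check loading and saturation. For higher values, prompt a check of identity and contaminating polymerase.

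Existing evidence gives only the direction of the effect, so fit thresholds to verified replicates on your instrument.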